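Thin-layer chromatography is used to ask whether a fungus makes the plant hormone auxin. An unrelated spot can stop level with the standard, so a probable identification also needs the right colour and a stronger spot when the precursor is supplied.

Capillary electrophoresis is used to measure plasmid left outside lipid nanoparticles. Under some settings the particles migrate with that plasmid and are integrated as free DNA. Both assays exaggerate their target when travel alone identifies it.

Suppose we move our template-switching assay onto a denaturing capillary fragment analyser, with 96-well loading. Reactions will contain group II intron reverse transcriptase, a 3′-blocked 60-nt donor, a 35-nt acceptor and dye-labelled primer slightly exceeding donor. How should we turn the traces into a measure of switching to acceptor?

The 95-nt peak is our spot or plasmid peak, and its possible fellow traveller is cDNA without acceptor. Such cDNA arises when the enzyme jumps to another donor's end or interior, or when free primer initiates at template ends. Peak area would then overstate switching. Sharper separation may remove near neighbours, but cannot be trusted with equal lengths, so check the contents.

1. Analyse a no-acceptor control alongside the reaction.
2. Recover matching longer size regions from a preparative gel.
3. Sequence about 100 independent molecules per region, without acceptor-dependent amplification.
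4. Credit each region's area only in proportion to reads where a properly primed, complete donor copy continues into acceptor.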